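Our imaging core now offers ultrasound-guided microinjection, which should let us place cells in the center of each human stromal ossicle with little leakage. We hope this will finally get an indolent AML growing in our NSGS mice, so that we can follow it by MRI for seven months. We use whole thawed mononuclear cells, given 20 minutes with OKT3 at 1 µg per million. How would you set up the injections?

Your suspension still contains T cells, and OKT3 is their only restraint. However precisely you inject, placing them inside an ossicle can let them expand and cause graft-versus-host disease before indolent AML grows. Keep the incubation, skip washing, and give 0.4–1.0 million cells intravenously instead. They should colonize established ossicles about as well, without irradiation. Reserve guided injection for purified blasts or T-cell-depleted preparations. The evidence is slim and laboratories disagree, so check monthly blood for human CD3 separately from myeloid markers, and watch the animals' weight.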